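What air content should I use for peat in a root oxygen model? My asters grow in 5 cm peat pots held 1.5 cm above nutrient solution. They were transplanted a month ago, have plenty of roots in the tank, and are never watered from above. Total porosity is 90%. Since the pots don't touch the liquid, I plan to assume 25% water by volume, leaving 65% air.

Check the roots first, without lifting them. As few as three clinging together can wick solution across that gap and hold peat above 70% water. That leaves under 20% air, so your model could greatly overstate oxygen supply.

Count pots with no roots in solution, separate roots, or a continuous wet bundle. Expect the first group to be dry and the last very wet, and leave the middle group unassigned until measured. Evidence across crops is thin, so oven-dry samples of each. Calculate percent air as 90 − 100 × grams lost / pot volume in cubic centimetres, and model the groups separately.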